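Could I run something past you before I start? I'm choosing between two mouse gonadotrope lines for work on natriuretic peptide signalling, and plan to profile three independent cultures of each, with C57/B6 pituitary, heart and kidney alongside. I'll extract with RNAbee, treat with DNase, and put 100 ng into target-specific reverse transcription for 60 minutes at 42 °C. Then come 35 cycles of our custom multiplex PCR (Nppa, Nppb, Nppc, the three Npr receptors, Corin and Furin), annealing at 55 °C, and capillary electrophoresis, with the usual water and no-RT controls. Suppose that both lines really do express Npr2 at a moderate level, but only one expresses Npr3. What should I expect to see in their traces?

If these traces sent you to the wrong line despite clean controls, the likeliest route would be an expressed gene that gave no peak. Water and no-RT controls cannot reveal that, so I would first ask whether a primer pair could fail in the shared reverse transcription or PCR. Your tissues cover this well, however. Kidney and heart should give Npr3, and pituitary should give Npr2, using the same primer mix. A dead pair would be missing there too, and the cell lines come from the same species.

That leaves a failure specific to one line, which the tissues cannot see. An abundant target such as Furin might compete for reagents and suppress a weaker product. To mislead you, it would have to push a moderately expressed transcript below detection from 100 ng of RNA after 35 cycles. That would take severe suppression, and two related gonadotrope lines are unlikely to present a harder mixture than heart, with its very abundant Nppa. Competition could alter peak heights, but it is unlikely to remove them. Poor RNA would also weaken the other peaks in that trace.

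The opposite error would be a trace of Npr3 transcript amplified into an apparent positive. Thirty-five cycles can reveal very rare templates, but a line that does not express the gene should give nothing, or at most a small, inconsistent blip. Genomic DNA is addressed by your DNase step and no-RT controls.

You should therefore see a clear Npr2 peak at its expected size in all three cultures of both lines, and a reproducible Npr3 peak only in the expressing line. In the other, that position should stay at baseline while Npr2 remains visible, and the water and no-RT traces should lack both products. That pattern is a sound basis for choosing your line, and I would go ahead as planned.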